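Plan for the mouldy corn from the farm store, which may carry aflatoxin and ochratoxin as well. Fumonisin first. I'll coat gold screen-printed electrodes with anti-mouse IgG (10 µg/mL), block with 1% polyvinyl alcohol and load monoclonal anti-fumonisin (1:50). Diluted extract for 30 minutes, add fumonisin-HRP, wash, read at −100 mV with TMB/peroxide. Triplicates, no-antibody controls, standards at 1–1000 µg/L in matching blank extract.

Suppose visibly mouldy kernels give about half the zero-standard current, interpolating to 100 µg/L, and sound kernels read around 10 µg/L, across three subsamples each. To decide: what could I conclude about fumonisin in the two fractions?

I could conclude that the mouldy kernels contain roughly ten times as much fumonisin as the sound ones, given equal extraction and dilution and reasonable agreement among subsamples. The sound fraction also appears to contain some, provided its current is distinguishable from the zero standard.

Less current means more toxin competing with fumonisin-HRP. Both readings fall within the standards, and the mouldy one lies near half-inhibition, where interpolation is most precise. Matching blank extract allows for ordinary corn matrix effects.

Could aflatoxin or ochratoxin be supplying that inhibition? Either would have to occupy the monoclonal's binding site. They are compact aromatic molecules, whereas fumonisin is a long aminopolyol chain with two tricarballylic acid esters, so appreciable binding is very unlikely even if both are present. The plausible cross-reactants are fumonisins B2 and B3, which belong in the fumonisin result anyway.

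I'll record about 100 and 10 µg/L as fumonisin equivalents in the diluted extracts, then multiply by the dilution factor and litres of extract per kilogram to get µg/kg of corn.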